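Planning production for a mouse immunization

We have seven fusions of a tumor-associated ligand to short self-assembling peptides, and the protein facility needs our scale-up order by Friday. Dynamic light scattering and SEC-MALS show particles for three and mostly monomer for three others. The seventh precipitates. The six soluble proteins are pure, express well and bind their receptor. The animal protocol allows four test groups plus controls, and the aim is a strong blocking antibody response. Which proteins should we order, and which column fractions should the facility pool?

1. Keep the three apparent monomers eligible, and tell the facility to save monomeric fractions. A fusion can look monomeric by both methods yet be substantially more immunogenic than unfused antigen. Ordering only particles could eliminate the best candidate before it is tested. Exclude only for poor purity, precipitation, inadequate yield or lost native binding, which here removes one construct.

2. Look for avidity with the material in hand, because weak association may show at a surface. Immobilize the receptor on a surface plasmon resonance chip. Inject each fusion and unfused ligand at 200 nM for two minutes, then follow dissociation for fifteen minutes. Plot ln(R/R0) against time, where R is the response and R0 its value when dissociation starts. For simple binding, the slope is −koff. Run about six replicates, since differences may be slight. A slope shallower than the control's beyond replicate scatter favors a construct, but an unchanged slope does not exclude it.

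3. If time and animals permit, inject comparably dye-labeled fusion and unfused ligand into opposite footpads. Image the popliteal nodes for at least 72 hours and compare within each mouse, because a fusion that trails on the first day can lead on the third.

4. Choose four fusions using these hints, prior evidence of peptide assembly and variety of peptide type. Include apparent monomers. Break ties toward small or shielded scaffolds, which tend to attract fewer antibodies against themselves.

5. Add unfused ligand with identical domain boundaries to the order, so that it can be given at matched dose and adjuvant. Reserve protein for measuring neutralization, antigen titers and anti-scaffold titers.

6. After immunization, check which screening measurements tracked the response. The evidence behind this procedure is narrow, and neither dissociation nor retention is an established predictor.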